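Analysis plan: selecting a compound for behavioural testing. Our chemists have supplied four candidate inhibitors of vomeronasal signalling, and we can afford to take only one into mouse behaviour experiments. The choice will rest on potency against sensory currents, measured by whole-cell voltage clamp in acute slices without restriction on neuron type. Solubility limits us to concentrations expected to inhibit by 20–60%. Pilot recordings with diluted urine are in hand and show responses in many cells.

**Eligible data.** The ranking will use currents evoked at −70 mV by 10 nM 17β-estradiol 3,17-disulfate (E1050). We anticipate about 500 pA per responder, so the weakest inhibition should remove about 100 pA. The urine pilot will be excluded because fractions of its few-picoampere responses would rank the compounds largely by noise.

**Sampling.** We will screen apical neurons, budgeting for between roughly ten and more than a hundred cells per responder. Since the amplitude estimate derives from one laboratory's InsP3 receptor mutants, we will first verify it with our strain and internal solution.

**Precision.** Repeated 5 s pulses in matched vehicle will define the recovery interval, rundown and coefficient of variation (CV). Each condition will receive more than 2 × (CV/0.07)² pulses.

**Estimation.** Inhibition will be 1 − I(compound)/I(control) within each neuron, accepted only with recovery on washout. We will fit concentration–inhibition curves and report apparent IC50 values with confidence intervals.

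**Decision.** The most potent compound will advance, with unresolved differences treated as ties. The ranking will not establish direct channel block or activity in basal neurons.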